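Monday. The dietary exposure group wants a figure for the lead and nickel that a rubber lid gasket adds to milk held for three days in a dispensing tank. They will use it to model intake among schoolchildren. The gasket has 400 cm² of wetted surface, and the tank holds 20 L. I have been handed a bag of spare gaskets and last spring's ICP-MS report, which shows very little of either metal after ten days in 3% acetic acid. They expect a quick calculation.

The arithmetic is quick, but I don't yet have the number to put into it. That report speaks for acidic, watery foods. The usual stand-in for milk is 50% ethanol, and some elastomers give up far more lead or nickel to it. For lead, the gap can exceed a hundredfold. No conversion factor exists, so I need to run both liquids. Acid stays because it usually extracts more zinc and aluminium, and sometimes more lead.

I'll put separate replicate pieces in polypropylene tubes with 2 mL of liquid per cm², cut edges included. Contact exceeds a day, which means ten days at 40 °C. I can't extrapolate from 24 hours, since lead may show up in ethanol only later.

Each liquid gets its own blanks, carried through everything, and its own quantification limits. Otherwise dirty ethanol could look like release. I'll also weigh the blotted pieces at the start and on days one and ten. A large gain that then shrinks would suggest degradation, though a steady weight wouldn't clear the rubber.

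Afterwards I'll spike the recovered liquids with ruthenium, dilute tenfold with 3.5% nitric acid, and sonicate at 70 °C for 90 minutes to remove ethanol. Then I'll restore the volume and run ICP-MS, correcting dilution errors with the ruthenium.

For each metal I'll take the higher result, compare it with its limit and repeat anything borderline. That is also the result to scale:

Concentration in use = measured concentration × (area/volume in use) ÷ (area/volume in the test).

The tank has 0.02 cm²/mL and the test has 0.5 cm²/mL, so I multiply by 0.04.

How closely ethanol mimics milk for rubber is unsettled, so a consequential failure needs confirming in milk itself. Today I'll tell the modellers that dairy contact is still untested.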